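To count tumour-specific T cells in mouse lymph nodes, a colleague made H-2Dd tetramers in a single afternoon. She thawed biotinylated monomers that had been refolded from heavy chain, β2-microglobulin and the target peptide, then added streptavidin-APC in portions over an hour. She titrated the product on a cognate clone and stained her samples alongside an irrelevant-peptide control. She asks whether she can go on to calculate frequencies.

Her monomers were folded around the target peptide, so their grooves were filled before the afternoon began. An hour is too short when peptide has to displace TAPBPR from empty H-2Dd, because the chaperone stays attached through washing and weakens staining. That route calls for overnight loading and a gel check. Her reagent never contained TAPBPR, and her hour served only to join biotin to streptavidin, which is fast. She should gate live, single CD8 T cells, set the positive boundary using her control, and report the frequencies as usual.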